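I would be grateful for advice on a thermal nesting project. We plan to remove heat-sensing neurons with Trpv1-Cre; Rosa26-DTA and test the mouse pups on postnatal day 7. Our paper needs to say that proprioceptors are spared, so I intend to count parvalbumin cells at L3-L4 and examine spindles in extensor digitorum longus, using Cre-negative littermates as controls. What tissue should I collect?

Collect back muscle, thoracic ganglia and spinal cord as well. This driver recombines in some proprioceptors that serve the back, and your planned samples could look normal despite their loss. Begin with Trpv1-Cre; Ai14 pups on day 7, looking for labeled parvalbumin neurons in thoracic and lumbar ganglia and labeled VGLUT1 boutons on ChAT-positive neurons in both motor columns. If proprioceptors are labeled, first try comparing erector spinae endings, median column boutons and T6-T9 counts between ablated pups and littermates. Thoracic totals may miss a small loss, so base your statement on all three alongside the limb checks.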